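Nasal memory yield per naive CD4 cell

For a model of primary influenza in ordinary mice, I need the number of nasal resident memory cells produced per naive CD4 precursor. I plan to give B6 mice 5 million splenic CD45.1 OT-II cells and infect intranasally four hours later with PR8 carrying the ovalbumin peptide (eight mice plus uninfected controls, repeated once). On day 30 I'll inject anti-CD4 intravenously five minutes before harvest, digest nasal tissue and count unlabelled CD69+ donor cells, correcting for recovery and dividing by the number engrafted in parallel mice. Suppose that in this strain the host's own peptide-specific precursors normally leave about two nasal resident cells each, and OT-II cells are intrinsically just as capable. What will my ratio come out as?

I am dividing by precursor number, which only transfers to ordinary mice if output grows in proportion to input. A normal mouse has roughly tens to a few hundred naive CD4 cells for one peptide. If roughly 10% of my transfer engrafts, I have 500,000, thousands of times more. The infection does not supply thousands of times more peptide, dendritic cells or nasal space. My cells will compete, divide fewer times each and differentiate less completely, so equal intrinsic ability will not give equal yield.

How large is that effect? To score two per precursor, I would need about a million resident donor cells in the nose, whereas the natural response to this peptide leaves perhaps a few hundred. Even a generous rough guess of 1,000 to 10,000 donor cells gives only 0.002 to 0.02. Correcting for recovery and engraftment fixes the counts, but cannot cancel competition, and the uninfected controls will not reveal it.

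Could the large transfer instead create a resident population that would not otherwise exist? The host's own precursors already produce one, so the population is real. Transfer may increase its absolute size, but it would have to increase it thousands of times to keep pace with my denominator.

I expect a ratio far below two, probably around 0.01 or less, and roughly a hundred to a thousand times too low, although the exact value needs measuring. I should not put it into a model of ordinary primary infection. I would instead count endogenous tetramer-positive nasal resident cells in mice given no transfer, and divide by naive precursors measured by tetramer enrichment in uninfected mice. Alternatively, I could titrate OT-II down to roughly 100 to 1,000 engrafted cells, pooling noses as needed, and check that the yield per cell stops rising as the dose falls.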